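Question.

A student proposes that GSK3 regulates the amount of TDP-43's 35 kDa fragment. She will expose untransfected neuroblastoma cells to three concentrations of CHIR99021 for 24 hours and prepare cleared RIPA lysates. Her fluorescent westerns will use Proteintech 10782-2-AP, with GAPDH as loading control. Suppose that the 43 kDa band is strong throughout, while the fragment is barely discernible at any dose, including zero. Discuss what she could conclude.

Model answer. The design relies on a single probe to report two versions of a target. Sensitivity to one version does not guarantee sensitivity to another, and whatever is poorly detected will be underestimated, along with changes in it. Anatomists who count astrocytes by the marker S100B, for example, miss a subpopulation that lacks it, although neighbouring cells stain well.

Here the fragment may be the neglected population. With the zero-dose signal already at the detection limit, a decrease has nowhere to show. If unsaturated 43 kDa signals relative to GAPDH prove similar across doses, she could conclude that soluble full-length protein changes little, but rejecting her hypothesis might discard a real reduction of more than 50%.

Specifically, 10782-2-AP can detect intact TDP-43 yet miss the endogenous fragment, although its immunogen overlaps that region. This is unexplained and is not found consistently across laboratories. She should repeat the blot with Abcam ab57105, at 1:1,000 overnight at 4°C, and check that the zero-dose fragment is strong enough to measure after such a fall. She should then quantify each band from unsaturated data and report fragment/GAPDH and fragment/full-length relative to vehicle.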